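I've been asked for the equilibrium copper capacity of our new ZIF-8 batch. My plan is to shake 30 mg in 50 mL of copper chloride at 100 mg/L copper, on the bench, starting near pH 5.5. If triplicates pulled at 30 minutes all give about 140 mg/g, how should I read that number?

Normally I'd call it a lower bound, but that assumes captured copper stays captured. ZIF-8 is unstable in this solution and can give some back, so even tight triplicates could sit above the equilibrium value. Labs differ on this, which means checking our batch myself. I'll filter samples from 10 minutes through 24 hours, watch for copper rising again, and continue until it is steady. Then I'll multiply the drop from starting to plateau concentration by volume over initial solid mass, and report that as the capacity.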